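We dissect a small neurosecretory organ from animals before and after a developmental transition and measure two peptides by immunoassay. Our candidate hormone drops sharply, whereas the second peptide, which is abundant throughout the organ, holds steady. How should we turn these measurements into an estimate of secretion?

The customary estimate is 1 − (after/before), with the steady peptide taken as evidence of good recovery. Its weakness is that a small torn-off region may contain nearly all of the candidate and little of the reference. If tearing is commoner at one stage, it resembles selective secretion. For ETH in crab pericardial organs, incomplete dissection can imitate a fall of about 95%.

Begin by double labeling whole mounts. Accept the reference only if it occupies the same regions as your candidate. Above all, inspect the candidate-rich regions in every organ before extraction, reject specimens solely on anatomy, and list rejections for each stage.

Next, trim some organs deliberately within a single stage. If that recreates the drop, your unscored samples cannot establish depletion. Repeat the comparison with intact organs closely bracketing the transition, stain others for emptied terminals, and look for a matching rise in blood.

Where completeness is unknown, present the amounts recovered without a percentage, and explain that tissue loss could account for them.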